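Anyone targeting cytoplasmic RNA with Cas13 might assume that sending this protein to the cytoplasm is sufficient. Yet its guide RNAs, when transcribed from the usual U6 promoter, largely stay behind in the nucleus. A well-chosen guide then gets blamed for poor performance.

Plant biologists can be misled too. In isolated leaf cells left in darkness, a protein meant for the chloroplast's internal membranes can stop in its fluid interior, probably for want of a light-generated proton gradient. In each case, an unfinished journey is mistaken for a property of the molecule.

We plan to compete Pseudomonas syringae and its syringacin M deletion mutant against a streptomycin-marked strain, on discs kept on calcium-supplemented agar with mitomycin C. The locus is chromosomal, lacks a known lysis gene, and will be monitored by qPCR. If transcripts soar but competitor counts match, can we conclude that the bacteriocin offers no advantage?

Only the start of the journey is being checked. The producer cell may confine its product as the nucleus confines guides, while constant moisture, like darkness, may withhold a condition for delivery. Equal counts could therefore conceal a real advantage.

Inducing syringacin M is insufficient, probably because it remains inside. Its delivery differs from both examples in apparently relying on cell death: drying frees it, and suppression emerges during regrowth. This is known for one strain pair, so test yours before concluding anything.

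1. Grow both 1:1 mixtures on discs for 16 hours at 28°C, without inducer.
2. Dry for 4 hours at about 33% humidity, keeping undried controls. Look for a roughly 100-fold fall in producers.
3. Transfer unrinsed to fresh calcium overlays, and compare competitor counts at hour 48.
4. If they still match, immunoblot cell-free washes for tagged bacteriocin.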